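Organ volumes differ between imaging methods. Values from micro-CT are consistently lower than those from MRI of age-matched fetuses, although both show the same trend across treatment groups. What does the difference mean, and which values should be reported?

The offset most likely reflects shrinkage during micro-CT preparation, particularly iodine staining, dehydration or fixation. Bouin's can shrink embryonic tissue much more than formaldehyde/glutaraldehyde, though this varies between labs and needs checking in fetal organs. Coarser MRI voxels can also inflate small organs. The shared trend supports the treatment effect.

1. Report both separately, with fixative, preparation and voxel sizes, and express treatment effects as percentages of each method's controls.
2. Prefer MRI for absolute volumes if specimens were less processed and organs well resolved. Use micro-CT for small structures, labelled as volumes after processing.
3. Test for a method by treatment interaction on log volumes to check that the offset is similar across groups.

To identify the cause, image a few fetuses by MRI when fresh, after fixation and after staining, then by micro-CT. The MRI differences estimate shrinkage at each step, and the remainder reflects imaging and segmentation. Buffered Lugol's reduces staining shrinkage in future batches.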